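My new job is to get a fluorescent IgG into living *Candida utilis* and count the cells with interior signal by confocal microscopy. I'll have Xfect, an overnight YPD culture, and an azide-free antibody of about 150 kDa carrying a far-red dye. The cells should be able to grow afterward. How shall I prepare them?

Yeast autofluorescence is the obvious concern, but there should be little in the far red.

My instinct is to look at a big molecule and a tight mesh and decide that the mesh has to go. Yet that judges assisted entry by the rules of passive sieving. A carrier may not obey them, and then opening the way merely injures the recipient. For me it would mean digesting the wall, nursing spheroplasts through washes, and probably losing some of the cells I want to grow.

As it happens, Xfect delivers antibody into this yeast. It even delivers β-galactosidase, three times as heavy, about equally into walled cells and spheroplasts. I couldn't have deduced that, and the route remains unexplained, but it means the wall stays.

The preparation that pays is choosing the culture's age and buffer, which together more than double delivered enzyme activity over the standard PBS method. I'll dilute the overnight culture, regrow it, and harvest below OD600 1. I'll complex 4–5 µg of antibody with Xfect for 30 minutes, keeping a peptide-free control. The hour's incubation will use intact cells at 4 × 10⁷ per mL in 10 mM MES, pH 6.0, with no added salt.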